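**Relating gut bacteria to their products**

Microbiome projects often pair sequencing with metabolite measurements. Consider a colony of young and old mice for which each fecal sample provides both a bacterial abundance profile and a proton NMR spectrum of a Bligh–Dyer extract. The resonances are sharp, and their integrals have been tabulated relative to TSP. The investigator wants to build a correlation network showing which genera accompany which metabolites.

Correlating these integrals directly risks false links. Despite sharp resonances, extracts may contain broad background at 1–5 ppm, raising many integrals together by amounts that differ between mice.

Look for separating baselines in identically scaled spectra. Where they occur, ultrafilter fecal water through washed 3 kDa membranes and measure again. Failing that, subtract a rolling minimum, initially spanning ±175 Hz, and reset empty baseline to zero. Choose one span for all mice by matching ultrafiltered aliquots from both ages. Build the network from fresh integrals, omitting water. Because supporting evidence is sparse, confirm central metabolites by standard addition.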